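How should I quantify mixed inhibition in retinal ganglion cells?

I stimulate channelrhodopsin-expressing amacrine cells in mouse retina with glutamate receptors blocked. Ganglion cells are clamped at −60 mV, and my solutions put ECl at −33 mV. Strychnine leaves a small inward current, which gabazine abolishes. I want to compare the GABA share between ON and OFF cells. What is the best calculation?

GABA-A and glycine IPSCs need not reverse at the same voltage, even within one dialysed neuron. They can be separated by 10–15 mV and fall up to roughly 30 mV negative to the Nernst prediction. That matters because:

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly).

At your holding potential, the last factor could shrink the GABA/glycine ratio severalfold, and by different amounts in ON and OFF cells. The essential fix is to obtain both current-voltage curves from every cell.

1. Patch with caesium and QX-314. Apply 800 ms steps from −105 to +15 mV, spaced by 10 mV and shuffled. Flash about 600 ms into each step, collecting four repeats with 10 seconds between trials.
2. Run the series again in strychnine, and once more with gabazine added to verify full block.
3. Fit a cubic to the baseline around each response, leaving out the roughly 100 ms response itself. Subtract it to remove leftover voltage-gated current.
4. Measure mean current in a constant window, for example 4–20 ms from flash onset.
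5. Calculate V = command − junction potential − total current × uncompensated series resistance.
6. Fit a spline for each condition. GABA is the curve in strychnine. Subtract that from control at matching corrected voltages to get glycine.
7. Read reversals from the zero crossings and conductances from the slopes at −60 mV. Compare each cell's g_GABA/(g_GABA + g_gly) across your groups.

Cross-check against current ratios at +10 to +40 mV, where you can expect a bias of around a quarter or less. Label your existing data only as current fractions at −60 mV. Give the flash duration and window, since longer flashes can favour sustained GABA responses, and remember that somatic slopes can undercount distal synapses.

The offsets have no settled explanation and not every lab finds them. See whether your reversals actually differ, because current ratios are adequate if they match.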